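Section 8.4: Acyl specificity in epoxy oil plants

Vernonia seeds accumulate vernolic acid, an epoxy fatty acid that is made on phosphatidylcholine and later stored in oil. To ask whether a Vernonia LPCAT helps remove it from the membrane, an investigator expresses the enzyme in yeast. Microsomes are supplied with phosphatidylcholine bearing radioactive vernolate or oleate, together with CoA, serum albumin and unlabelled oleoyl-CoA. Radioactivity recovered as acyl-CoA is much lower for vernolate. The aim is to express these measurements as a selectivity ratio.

A ratio of recovered esters measures selectivity only if both survive equally well. Ricinoleoyl-CoA shows how badly this can fail. Yeast thioesterases attack it about five times faster than oleoyl-CoA, albumin gives it scant protection, and an unlabelled pool does not preserve it. Nearly all becomes free acid, making the better substrate appear the worse.

Whether vernoloyl-CoA behaves similarly cannot be assumed. Test it by incubating each ester with empty-vector microsomes at the assay's albumin concentration and measuring what remains.

If there is appreciable loss, account for both extraction phases. Count free fatty acids after thin-layer chromatography of the chloroform phase, and count acyl-CoA in the washed aqueous phase and precipitated albumin. For each group,

transfer = (acyl-CoA dpm + free acid dpm − empty-vector dpm) / specific radioactivity.

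The selectivity ratio is vernolate transfer divided by oleate transfer.

Free acid may be included only if its release depends on CoA. Dithionitrobenzoic acid, added in excess over free thiols, scavenges CoA and should almost eliminate both products. Continued release points instead to a phospholipase.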